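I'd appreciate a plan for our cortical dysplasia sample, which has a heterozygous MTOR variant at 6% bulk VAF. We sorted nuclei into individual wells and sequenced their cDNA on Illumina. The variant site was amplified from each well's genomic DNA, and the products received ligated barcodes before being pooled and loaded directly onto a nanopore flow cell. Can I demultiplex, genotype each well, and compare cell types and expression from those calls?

Yes, go ahead. Barcode matching can overcall mutants when genotypes come from pooled, amplified 10x cDNA, possibly because chimeras and tag errors create false molecules. There, you would establish carrier types using only UMIs also seen for the gene in Illumina data, and reserve barcode-only calls for expression within those types. Your amplicons come from genomic DNA in separate wells, with no PCR after pooling, so there are no transcript UMIs to corroborate and one call set will do.

Demultiplex, align, and make quality-aware diploid calls for wells with adequate depth. Apply the usual checks for contamination, doublets and allelic dropout. Roughly 12% of nuclei should be mutant if sorting was unbiased, or somewhat fewer with dropout.

Join genotypes to transcriptomes by well, count carriers in each type, and compare mutant with reference nuclei within types. Leave scarce types unresolved. Keep any mutant microglia that pass ordinary QC, because labs disagree about that lineage and single-nucleus DNA is the appropriate evidence.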